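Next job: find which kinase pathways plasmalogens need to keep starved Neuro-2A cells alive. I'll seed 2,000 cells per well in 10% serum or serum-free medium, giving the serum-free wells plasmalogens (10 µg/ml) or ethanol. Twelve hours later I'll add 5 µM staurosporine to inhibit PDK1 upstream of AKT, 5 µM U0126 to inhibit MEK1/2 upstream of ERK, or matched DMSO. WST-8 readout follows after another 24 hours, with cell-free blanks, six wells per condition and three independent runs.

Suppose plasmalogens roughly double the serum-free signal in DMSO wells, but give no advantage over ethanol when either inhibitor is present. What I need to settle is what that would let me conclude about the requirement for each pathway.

Losing the plasmalogen advantage implicates a pathway only if the inhibitor is reasonably selective and leaves enough living cells for an advantage to show.

Staurosporine at 5 µM fails on both counts. It inhibits PDK1, but also PKC, PKA and many other kinases, and it is a standard apoptosis inducer at 1 µM or below. After 24 hours, I should expect both plasmalogen and ethanol wells to be near the cell-free blank, probably along with treated serum wells. The advantage would vanish whether or not plasmalogens use AKT, and replication cannot fix that.

U0126 at 5 µM is a conventional, much more selective MEK1/2 treatment. Its result is interpretable provided the ethanol plus U0126 wells remain well above blank. Reduced phospho-ERK would confirm inhibition. Since WST-8 reports total metabolic activity, a live/dead count would establish whether the lost benefit is survival or proliferation.

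I should replace staurosporine with a selective AKT inhibitor such as MK-2206, titrated to suppress phospho-AKT without wiping out the ethanol controls, and ideally confirm with knockdown.

The proposed result would therefore support a requirement for MEK/ERK activity in the plasmalogen benefit, as long as the U0126 wells are not at the assay floor. It would tell me nothing about whether PDK1/AKT is required.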